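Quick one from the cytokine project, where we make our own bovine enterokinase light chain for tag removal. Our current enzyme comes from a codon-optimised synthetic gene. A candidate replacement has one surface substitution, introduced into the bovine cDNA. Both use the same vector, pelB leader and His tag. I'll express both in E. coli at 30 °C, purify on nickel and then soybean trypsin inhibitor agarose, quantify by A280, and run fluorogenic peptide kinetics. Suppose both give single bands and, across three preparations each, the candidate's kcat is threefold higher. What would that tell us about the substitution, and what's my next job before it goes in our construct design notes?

Trace each enzyme back to its DNA. One comes from a codon-optimised gene and the other from bovine cDNA, so besides one amino acid they probably differ at many synonymous codons. Those can change how quickly the chain is made and how heavily it loads the export machinery. For a protease that must form several disulfides in the periplasm, that could change how much folds correctly. Sharing a vector, leader and temperature does not remove this difference.

Next, consider what kcat means here. It is the maximum rate divided by enzyme concentration, and A280 counts protein whether or not it works. Preparations that are 25% and 75% active would give your threefold difference with identical turnover. Both could show single bands, because misfolded chains have the same mass. Three preparations make a chance accident unlikely, but would faithfully repeat anything caused by the gene.

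The inhibitor column is real reassurance, since it should remove grossly misfolded protein and most host proteases. Still, binding a tight inhibitor does not prove full catalytic activity, and protein can lose activity during elution. An extinction coefficient error is much less troubling, since even one extra tryptophan could not produce a threefold change. A surface residue can affect catalysis, so the gain could be real.

Counting active sites would correct the concentration, but only matched genes isolate the substitution, and that is the claim your design notes would make.

The result shows more activity per unit protein, but I would not yet credit the substitution, because the differing codons are a real, unproven risk. Your next job is to put the substitution into the current codon-optimised gene and compare it with its parent side by side, calculating kcat from active-site titration. Record it as beneficial only if the advantage survives.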